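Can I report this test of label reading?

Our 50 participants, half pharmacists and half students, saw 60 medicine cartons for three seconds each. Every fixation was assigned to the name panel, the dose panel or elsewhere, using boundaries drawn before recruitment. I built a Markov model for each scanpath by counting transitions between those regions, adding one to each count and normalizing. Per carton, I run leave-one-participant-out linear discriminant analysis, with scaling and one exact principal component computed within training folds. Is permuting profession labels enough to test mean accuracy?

Your states are regions drawn in advance, and your transition probabilities come straight from counts. The same fixations will therefore always produce the same features, so yes, go ahead with the ordinary permutation test.

Extra runs are needed when states are hidden and estimated from random starting values. There, refitting can change the features and the significance, which permutations on a single fit cannot detect. Your models have no starting values, and your folds, component and discriminant are deterministic as well. Rebuilding them under ten seeds would give ten identical accuracies.

Shuffle profession across participants about 2,000 times, letting each person keep one label for all 60 cartons. Rerun the complete cross-validation each time and average over cartons. Count the shuffled averages that equal or exceed yours, add one, and divide by the number of shuffles plus one.

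As with any classifier on balanced groups, check that shuffled accuracy sits near 50%. Then report the observed accuracy, that empirical chance level and the p-value from this one analysis.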